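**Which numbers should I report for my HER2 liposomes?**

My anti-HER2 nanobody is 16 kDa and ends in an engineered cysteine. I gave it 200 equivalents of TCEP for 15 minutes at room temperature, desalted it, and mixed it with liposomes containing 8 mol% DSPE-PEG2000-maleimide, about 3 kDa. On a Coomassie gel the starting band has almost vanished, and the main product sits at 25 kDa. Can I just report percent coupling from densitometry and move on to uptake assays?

**Best answer**

Most people count everything that shifted as success and blame any excess shift on PEG running oddly. That treats a protein anchored at several sites as equivalent to one anchored by its tail.

Calculate attachments as (conjugate mass − free nanobody mass) / PEG-lipid mass. Yours is (25 − 16) / 3 = 3. A single anchor would run near 19 kDa, and a protein dimer near 32. Your TCEP treatment can apparently break the internal disulfide even though it is buried, and an 8% maleimide surface can then catch all three thiols. I would remake the batch this way.

1. Above all, soften the reduction. Keep 200 equivalents, but allow only 5 minutes at room temperature or 15 on ice. Spin desalt immediately.
2. Drop to 4 mol% maleimide-PEG-lipid and add 4 mol% methoxy-PEG-lipid to preserve total PEG. Going down to 1–2% can waste over half your protein.
3. Couple at pH 7.4 for 2 hours at room temperature, then overnight at 4 °C. Anywhere from 12 to 500 maleimides per nanobody is workable, though efficiency falls at the heaviest protein loadings. Quench with 100-fold cysteine over maleimide.
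4. Try a few reductions and maleimide fractions at your intended loading, keeping your present recipe as the harsh reference. Run them beside free nanobody before dialysis.
5. Report both conjugated / (conjugated + free) and the fraction of conjugate at 19 kDa, and pick conditions where both are high. If the heavy band yields to a lighter conjugate with gentler treatment, over-reduction is the likely cause. If free protein builds up, you need more reduction or maleimide.
6. Check binding on HER2-positive and HER2-negative cells, with free nanobody as a competitor.

Extra anchors might disturb folding or orientation, but a loss of binding is not established. These starting settings also rest on limited gel evidence, so verify them for your nanobody and get mass spectra if you need an exact count.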